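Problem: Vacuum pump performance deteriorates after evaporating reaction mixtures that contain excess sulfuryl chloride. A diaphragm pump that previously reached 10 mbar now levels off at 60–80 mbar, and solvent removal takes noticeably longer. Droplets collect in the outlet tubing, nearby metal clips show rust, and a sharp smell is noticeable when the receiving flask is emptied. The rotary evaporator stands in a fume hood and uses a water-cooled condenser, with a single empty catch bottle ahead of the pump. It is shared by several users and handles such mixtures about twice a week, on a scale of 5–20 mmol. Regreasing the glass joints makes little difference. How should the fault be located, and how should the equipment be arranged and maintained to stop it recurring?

The likeliest fault is acidic condensate in the pump, with fouled or corroded valves. Sulfuryl chloride (bp 69 °C) passes a water condenser under vacuum and hydrolyses to hydrochloric and sulfuric acids, which an empty bottle barely stops.

To locate the fault, connect a trusted gauge directly to the pump inlet.

- If it reaches about 10 mbar, the leak is upstream. Reconnect one section at a time, suspecting the rotary seal and tubing first.
- If it reads high, drain the outlet line and pump air for 30 minutes, with any gas ballast open. Recovery points to condensate.
- If it stays high, clean the heads and replace the valves and diaphragms, treating residues as corrosive. Pitted heads need professional service.

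To prevent recurrence, quench excess reagent in cold bicarbonate where the product allows, minding the gas evolution. For moisture-sensitive products, run the vapour through a dry ice trap and then a soda lime tower, ahead of a PTFE-lined pump exhausting into the hood. The tower matters because hydrogen chloride escapes the cold trap.

Empty the receiver beforehand so that no water meets the distillate. Afterwards, let the trap warm while vented in the hood, add its contents and the distillate slowly to cold, stirred alkali, and purge the pump for 15 minutes. A weekly log of ultimate pressure will reveal deterioration early.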